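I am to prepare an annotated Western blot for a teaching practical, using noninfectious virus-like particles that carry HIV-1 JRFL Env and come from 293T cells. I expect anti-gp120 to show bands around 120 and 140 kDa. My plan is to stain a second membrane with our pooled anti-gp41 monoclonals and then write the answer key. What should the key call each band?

It would be easy to write "gp120" beside anything the pool leaves blank, but that assumes the pool can see gp160. With REJO particles from 293T cells, a seven-antibody gp41 cocktail gives strong free gp41 and no doublet, while 2F5, against the gp41 membrane-proximal external region, faintly marks the upper band. Uncleaved precursor is the likely reason for that staining.

JRFL from these cells has the doublet too, although the disagreement between antibodies isn't established for it. It carries the 2F5 epitope, so my starting point is a parallel membrane probed with 2F5 at 2 µg/ml.

To check the reading, I need Env-free particles and known gp160 on each membrane, with the gp160 loaded to match the upper band's anti-gp120 signal. Similar 2F5 staining of standard and upper band, absent from the Env-free lane, would support precursor. If our pool sees that standard but misses the upper band, that counts against precursor. If it misses both, its silence tells me nothing.

I'll add the membrane and controls before writing the key.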